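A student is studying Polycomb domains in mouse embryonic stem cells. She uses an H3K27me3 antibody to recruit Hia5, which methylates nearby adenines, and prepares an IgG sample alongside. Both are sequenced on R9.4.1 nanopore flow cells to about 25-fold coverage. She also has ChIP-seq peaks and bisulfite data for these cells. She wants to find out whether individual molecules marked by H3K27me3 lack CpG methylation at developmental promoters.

**1. Which software should call her CpGs, and why?**

She should choose Nanopolish or nanoHiMe. Megalodon's all-context model seems a natural fit because it outputs both modifications, and it does well on DNA without 6mA. However, methylated adenines alter the current around CpGs, and under heavy labelling its ability to distinguish CpG states can approach chance. Her marked promoters would suffer most. Both hidden Markov model callers keep their accuracy, and explicitly modelling 6mA makes hardly any difference to that.

**2. How does she get from raw signal to both marks on one molecule?**

She basecalls with the standard high-accuracy Guppy model, maps with minimap2, and runs `nanopolish index` before `nanopolish call-methylation`. The resulting log-likelihood ratio is ln[P(signal | methylated) / P(signal | unmethylated)]. Values from 1.5 upward are methylated, values from −1.5 downward are unmethylated, and the others enter no fraction. CpGs lying close together are called as a unit.

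She then calls 6mA over windows of around 50 bp, as finer windows give more errors. The preferred tool is nanoHiMe, though it cannot pinpoint adenines, and Megalodon's mean adenine probability per window is an alternative. She varies the nanoHiMe threshold from a conservative 32, comparing antibody and IgG samples for the share of positive windows in peaks, and picks a compromise between that ratio and sensitivity. Read identifiers and positions then connect the two outputs.

**3. Would good genome-wide agreement with bisulfite prove her calls sound?**

No, it would mostly reflect unlabelled DNA. She needs correlations and mean signed differences both within Polycomb domains and beyond them. This matters because the recommendation has a slim basis, supplied by nanoHiMe's creators, and leaves R10 and other neural models untested. She could assess another caller by comparing CpG accuracy with and without 6mA on amplified DNA exposed to M.SssI, Hia5, both or neither.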